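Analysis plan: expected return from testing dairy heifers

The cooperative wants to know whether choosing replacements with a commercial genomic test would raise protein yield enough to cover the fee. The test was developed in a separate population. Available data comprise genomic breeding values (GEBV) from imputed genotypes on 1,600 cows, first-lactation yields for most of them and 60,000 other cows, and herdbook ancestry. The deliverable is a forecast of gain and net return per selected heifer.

The genetic superiority of selected heifers will be forecast as i × r × σa, where i is selection intensity, r is local test accuracy and σa is the additive standard deviation of yield. Any bias in r passes proportionally into forecast revenue.

We will estimate r by bivariate REML with at least three pedigree generations. Yield will have fixed, animal and residual effects, and GEBV will have a mean, animal and residual effects. With a and g denoting the two animal effects, r = cov(a,g)/√[var(a) × var(g)].

Both residual variances will be estimated, as will their covariance, because cows carry both records. Imputation and ancestry errors can leave half of GEBV variance unexplained by the pedigree. Treating that half as genetic would be expected to understate gain by roughly 30%, whereas ignoring a positive residual covariance would overstate it.

Starting values will come from single-trait fits, with at least 5% of GEBV variance assigned to its residual. Only if that residual converges to zero will we fix it near zero and drop the covariance. Because the biases are theoretical, a constrained fit will serve as a sensitivity analysis. Net returns will be presented with r, GEBV heritability and their standard errors.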